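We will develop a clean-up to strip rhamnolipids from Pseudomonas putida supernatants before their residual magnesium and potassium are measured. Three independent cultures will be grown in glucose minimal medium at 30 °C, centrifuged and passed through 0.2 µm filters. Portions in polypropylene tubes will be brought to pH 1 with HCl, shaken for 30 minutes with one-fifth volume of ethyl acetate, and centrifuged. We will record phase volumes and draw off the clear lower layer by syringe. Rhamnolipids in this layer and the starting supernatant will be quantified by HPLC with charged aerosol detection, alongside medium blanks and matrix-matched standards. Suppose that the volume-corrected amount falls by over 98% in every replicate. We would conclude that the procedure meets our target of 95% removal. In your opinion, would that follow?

Whether the conclusion follows depends on the sampled layer being the aqueous phase and on its low signal reflecting real removal. Rhamnolipids have a carboxyl group with a pKa of roughly 5 to 6, so at pH 1 they are essentially uncharged and should strongly favour ethyl acetate. Protonation also weakens their association with magnesium and potassium.

One concern is that so little solvent might simply dissolve. Water takes up roughly 9 to 10 mL of ethyl acetate per 100 mL, whereas 20 mL is being added, so a separate phase should remain. That phase is less dense than water, making the lower layer the correct one to collect. Dissolved solvent swells the aqueous layer, but the recorded volumes correct for this dilution.

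Acid hydrolysis could also mislead, either by consuming the solvent or by converting rhamnolipids into fragments that escape the assay. However, with roughly 0.1 M acid for 30 minutes near room temperature, only a few percent of the ethyl acetate should hydrolyse. Extensive cleavage of the rhamnolipid ester and glycosidic bonds would need much harsher treatment, particularly once the molecules have entered the organic phase. Some material might precipitate at the interface or stick to the tube, but that still counts as removal from the collected liquid. Carrying any of it into the syringe would make the clean-up look worse.

Charged aerosol detection responds nonlinearly and also detects nonvolatile salts, but chromatographic separation, medium blanks and matrix-matched standards address those effects. Filtration losses cannot inflate the result when the filtered supernatant is the starting material. Recovery of magnesium and potassium is a separate question, on which the proposed conclusion makes no claim.

None of these risks plausibly turns a true removal below 95% into a measured removal above 98% in every culture. The conclusion would follow with high confidence for these supernatants under the tested conditions, and the work should go ahead as planned.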